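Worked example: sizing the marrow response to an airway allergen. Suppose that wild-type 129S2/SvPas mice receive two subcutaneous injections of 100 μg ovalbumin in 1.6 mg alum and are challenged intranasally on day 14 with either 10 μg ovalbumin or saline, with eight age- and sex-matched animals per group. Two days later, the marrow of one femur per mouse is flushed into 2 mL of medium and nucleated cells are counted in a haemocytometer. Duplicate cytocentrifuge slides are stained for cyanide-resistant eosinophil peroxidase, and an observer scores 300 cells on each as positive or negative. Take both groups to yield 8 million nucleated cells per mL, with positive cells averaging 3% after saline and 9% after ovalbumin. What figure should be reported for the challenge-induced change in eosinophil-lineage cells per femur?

Let's start with what makes a cell positive. The stain deposits coloured product wherever peroxidase remains active in cyanide. Marrow is full of neutrophil and monocyte precursors containing myeloperoxidase, so we should ask whether we are counting those. Cyanide suppresses that enzyme while sparing eosinophil peroxidase, and if suppression had failed we would expect tens of percent positive in both groups. Our 3% baseline fits ordinary mouse marrow. Haemoglobin can give weak peroxidase-like staining, but red cells lack nuclei and erythroblasts lack the coarse stained granules. Without an eosinophil response, we would expect about 3% in both groups.

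Could the observer have produced the difference? We score 600 cells per mouse, so we are comparing about 18 positives with about 54. That would take some 36 extra miscalls per mouse, all in one direction, on a stain that gives a strong granular signal. A few borderline cells will not do it. Sampling error is roughly one percentage point per mouse and smaller for a mean of eight, well below our six-point gap.

We should also check the denominator, since a percentage can rise when other cells leave the marrow. Here both groups give 8 million nucleated cells per mL in 2 mL, or 16 million per femur, so the higher percentage means more cells. Both groups were also sensitised with alum, which lets us assign the difference to the challenge.

Now we multiply. Saline gives 3% of 16 million, or 0.48 million, and ovalbumin gives 9%, or 1.44 million. We report an increase of about 0.96 million eosinophil-lineage cells per femur two days after challenge, which is three times the control value, or a 200% rise. That figure includes both immature and mature peroxidase-positive cells recovered in the flush.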